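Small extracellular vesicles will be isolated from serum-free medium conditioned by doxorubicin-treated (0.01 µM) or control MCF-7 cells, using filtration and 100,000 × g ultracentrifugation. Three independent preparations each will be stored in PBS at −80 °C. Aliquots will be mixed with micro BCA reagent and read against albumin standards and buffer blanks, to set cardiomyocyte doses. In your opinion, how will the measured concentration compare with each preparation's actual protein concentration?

The BCA assay was developed for soluble proteins, so it assumes that copper can reach the protein, that little else in the sample reduces copper, and that the protein gives about as much colour as albumin. Your vesicles are worth checking against each of those assumptions.

Access is the obvious question, because much of their protein sits behind a membrane. To cause a substantial underestimate, that membrane would have to remain a barrier through most of the incubation. However, micro BCA normally involves about an hour at 60 °C, or two at 37 °C, in carbonate reagent at around pH 11. Alkaline carbonate opens membrane vesicles and releases their soluble contents, and yours will also have been frozen and thawed without cryoprotectant. Surface proteins are accessible from the start. I would therefore expect any shielding to be modest.

Other sources of colour are also unlikely to dominate. Phospholipids can add some signal, but vesicles carry plenty of protein relative to that interference. PBS is compatible with the assay, pelleting removes most reducing components of the medium, and doxorubicin starting at only 10 nM is far too dilute to matter. Differences in amino acid composition from albumin will introduce some bias, although this tends to average out in a complex mixture and should be similar in both groups.

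I expect the measured concentration to be close to each preparation's actual protein concentration, as a rough estimate within 20 to 30%, with no substantial underestimate and no important bias between treated and control samples. You can use it to set doses as planned, provided the diluted aliquots fall within the standard curve. The value represents total protein in the preparation, including any that pelleted alongside the vesicles, so your doses will be matched by protein and not necessarily by particle number.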